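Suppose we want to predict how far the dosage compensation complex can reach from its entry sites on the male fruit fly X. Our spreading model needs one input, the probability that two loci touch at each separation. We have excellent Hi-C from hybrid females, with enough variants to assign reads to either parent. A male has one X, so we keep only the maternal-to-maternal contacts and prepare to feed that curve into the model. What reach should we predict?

With that input, we risk predicting too short a reach. Those reads came from a chromosome that folded while held against its partner, and filtering cannot release it. Alone, the fibre apparently bends more freely and makes relatively more distant contacts. So build a polymer X, run it tethered to its homolog, then rerun it untethered with the same chromatin labels. Feed both curves into your spreading model to see how much pairing matters. The flexibility explanation is only inferred, so check your input against real male Hi-C before trusting the prediction.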